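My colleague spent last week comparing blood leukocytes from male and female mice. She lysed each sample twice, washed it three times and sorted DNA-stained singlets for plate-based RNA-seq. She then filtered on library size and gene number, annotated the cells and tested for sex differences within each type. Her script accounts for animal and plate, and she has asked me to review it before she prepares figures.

The script needs a haemoglobin term. Red cells can slip through beside nucleated cells, and their transcripts may take reads from over a third of passing wells, occasionally very heavily. That rate is uncertain, so she should measure hers. She should score wells by mean log(normalised CPM + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, separate tiers at histogram dips and refit with tier included, using the score if no dips appear. Removing all positive wells would be wasteful, so well-identified leukocytes with enough other reads should remain.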